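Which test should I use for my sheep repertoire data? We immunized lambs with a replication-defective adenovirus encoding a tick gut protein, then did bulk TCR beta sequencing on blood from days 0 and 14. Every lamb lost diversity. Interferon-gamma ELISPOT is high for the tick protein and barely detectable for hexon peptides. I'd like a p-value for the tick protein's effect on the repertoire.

Most people would reach for a paired test of day 14 against day 0. That tests whether anything changed, and your lambs received a whole vector preparation along with the insert. Empty vector can lower diversity about as much as vaccine, even with ELISPOT results as lopsided as yours. Hexon wells miss cells that recognize other components or secrete other cytokines.

Your p-value requires sequencing lambs given empty vector with the same production process, dose, route and timing. Subsample all libraries equally and calculate D = exp(−Σ p ln p) over clonotype frequencies. Get one log10(D_after/D_before) per lamb, then compare the groups, for example with Welch's t-test. Also compare V/J usage and the total frequency of clones exceeding 1%, since these may differ even when diversity doesn't.

The evidence for this comes from limited mouse work with another vector, so only your controls can show the size in sheep. If you can't add them, report the decline as following immunization, state that insert and vector effects are unseparated, and present ELISPOT separately.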